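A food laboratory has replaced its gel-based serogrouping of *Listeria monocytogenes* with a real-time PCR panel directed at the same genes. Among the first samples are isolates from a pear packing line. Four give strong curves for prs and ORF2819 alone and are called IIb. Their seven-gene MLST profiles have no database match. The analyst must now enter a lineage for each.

The unmatched profiles matter here, particularly in a fruit packinghouse, where lineage III can be common. Reading IIb as lineage I assumes that lineages III and IV have been excluded. However, some lineage III strains carry ORF2819, and a fluorescent probe detects it in them just as faithfully as a gel does.

The analyst should first find each profile's nearest relatives. A type sharing six alleles with a member of an established clonal complex normally takes that complex's lineage. For more distant types, concatenate the seven sequences, align them with references from all four lineages, and construct a neighbor-joining tree. Each isolate takes the lineage with which it clearly clusters. Weak support or disagreement among loci calls for genome sequencing.

Where tree and panel conflict, the tree decides, and IIb is recorded separately as a PCR pattern with no serotype inferred. Until then, the entry reads "lineage unconfirmed (I or III possible)." Most IIb isolates do belong to lineage I, and the frequency of exceptions is poorly known, so novelty justifies the check without predicting its outcome.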